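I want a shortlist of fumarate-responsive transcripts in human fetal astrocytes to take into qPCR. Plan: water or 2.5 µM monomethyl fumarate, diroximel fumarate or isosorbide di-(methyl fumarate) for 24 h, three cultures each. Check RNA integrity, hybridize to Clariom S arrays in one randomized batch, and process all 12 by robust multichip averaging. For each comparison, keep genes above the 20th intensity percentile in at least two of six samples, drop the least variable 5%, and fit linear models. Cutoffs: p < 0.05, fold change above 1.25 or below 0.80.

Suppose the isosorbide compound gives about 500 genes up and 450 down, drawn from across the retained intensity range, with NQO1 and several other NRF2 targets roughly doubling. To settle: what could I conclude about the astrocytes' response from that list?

I could conclude that the isosorbide compound changes the astrocytes' expression profile at 2.5 µM and 24 h, and that the response includes induction of NRF2 targets. The roughly 950 genes are a suitable candidate pool for qPCR, with NQO1 and the other doubled targets at the top.

Could the arrays themselves have made genes look raised or lowered? Background matters for faint signals and saturation for bright ones, but both mainly compress real differences, and they act on treated and control samples alike. To create changes, the distortion would have to differ consistently between the groups. That is unlikely with intact RNA, one randomized batch and all 12 arrays quantile-normalized together, and the intensity filter removes the faintest genes. Such a bias would also tend to pile hits up at one end of the intensity range, often in one direction. These hits span the range and split nearly evenly between up and down, so measurement bias is not a credible explanation for the pattern.

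The biology also fits. Fumarate esters are electrophiles that modify cysteines on KEAP1, allowing NRF2 to accumulate and drive antioxidant and detoxification genes. Several of its targets doubling together is much stronger evidence than any one gene passing the cutoffs. As usual for a screen with three cultures and unadjusted p values, some entries will be chance hits, especially near the thresholds, and sorting those out is the job of the qPCR.

I'll rank candidates by fold change and consistency across cultures, then take forward NQO1, the other NRF2 targets and a handful of the strongest remaining genes in each direction. I'll measure them in fresh cultures under all four treatments, using reference genes that stayed flat on the arrays.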